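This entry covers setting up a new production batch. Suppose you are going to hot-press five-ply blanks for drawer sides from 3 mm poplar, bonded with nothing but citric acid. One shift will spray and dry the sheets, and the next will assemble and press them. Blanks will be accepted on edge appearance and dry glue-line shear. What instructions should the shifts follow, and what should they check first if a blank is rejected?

Check which faces meet. Acid-treated poplar bonds well to untreated poplar, but two equally treated faces delaminate severely. Although that failure has only been briefly noted, it makes the familiar habit of coating both sides the wrong default.

The first shift should apply about 134 g/m² of 50% solution to one face of four sheets per blank, mark it, and dry at 60 °C for 6 hours. The second should stack these marks upward, grain parallel, under one untreated sheet. Pressing takes 20 minutes at 180 °C, with 5 minutes at 1.5 MPa, 10 at 3.0, 2.5 at 1.5 and 2.5 at 0.5.

If plies separate, look for a flipped sheet before touching the recipe. Turning over an inner sheet can leave one joint doubly treated and its neighbour with no acid. Do not respond with heavier spraying or half coats on both sides, since it is unknown whether quantity or placement causes the failure. Dark brown lines are not a defect.

Confirm intact joints and adequate dry shear on trial blanks, then run the batch with exactly one treated face per joint.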